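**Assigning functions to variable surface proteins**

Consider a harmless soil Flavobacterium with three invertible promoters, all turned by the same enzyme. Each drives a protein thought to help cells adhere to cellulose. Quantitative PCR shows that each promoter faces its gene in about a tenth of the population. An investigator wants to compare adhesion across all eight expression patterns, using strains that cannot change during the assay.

Removing the recombinase fixes each cell as it stands, so most mutants here will be OFF at all three sites. With independent switches, only one in a thousand will be fully ON. Recovering a pattern of frequency p with 95% probability requires ln(0.05)/ln(1 − p) independent clones, here about 3,000.

A better route starts with any one markerless deletant. Express the recombinase from a replicating plasmid, and maintain selection until PCR shows both orientations well represented at every site. Then passage several cultures without antibiotic and type the sensitive colonies. The plasmid can relieve the original bias, and its loss fixes the new patterns. Use the same formula, with updated frequencies, to size this screen.

Keep several isolates per pattern, verifying plasmid loss, stability, switch sequences and transcript levels. Locking will fail if another enzyme turns the same sites.

Evidence for relief of bias is limited to one Bacteroides recombinase, so compare the plasmid-bearing culture with wild type before curing. Patterns that remain missing require allelic exchange.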